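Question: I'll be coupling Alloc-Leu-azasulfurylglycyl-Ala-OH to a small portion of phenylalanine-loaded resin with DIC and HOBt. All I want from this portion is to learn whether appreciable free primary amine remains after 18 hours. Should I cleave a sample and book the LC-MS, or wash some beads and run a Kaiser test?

Best answer: An activated fragment with a fragile backbone may give several products, which matters whenever a test is used to infer identity. Yours can attach mostly Alloc-Leu alone, probably following deprotonation of the sulfonyl-bound hydrazide nitrogen. Making intact peptide for alkylation calls for temporary Fmoc on that nitrogen.

But your question concerns only leftover amine. Attaching one residue consumes it just as attaching three does, and both products retain Alloc, so their proportions cannot change the reading.

Use the Kaiser test. Wash the beads well and heat them with the reagents as usual. Blue means that primary amine remains, and no blue means that it is essentially consumed.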